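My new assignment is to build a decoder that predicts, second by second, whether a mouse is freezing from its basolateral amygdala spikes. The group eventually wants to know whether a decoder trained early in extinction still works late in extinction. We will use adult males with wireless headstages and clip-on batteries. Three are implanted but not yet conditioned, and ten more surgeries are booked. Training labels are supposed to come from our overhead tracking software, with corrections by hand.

Everything rests on the labels, so I need to know that they are obtainable before those surgeries. A mouse may rest its headstage on the floor or wall, and in that posture I could no more separate freezing from resting than the tracker could. If resting increased late in extinction, decoder accuracy might drop and I would mistake bad labels for a changed code. Cutting those stretches would also cut real freezing.

I will habituate the three mice and take session-length side videos with the hardware on and off, comparing distance moved, stillness, and propping. Little is known about tolerable loads, so this footage has to decide. If I see propping, or extra stillness beyond normal daily scatter, I will try a smaller battery or a counterbalanced tether and commutator, then refilm.

With normal posture, I can calibrate the labels and run the decoder with uncertain seconds assigned each way. If uncertain seconds remain plentiful, I must drop the freezing decoder, analyze tone responses against baseline, and get the extinction curve from unequipped mice on the same schedule.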